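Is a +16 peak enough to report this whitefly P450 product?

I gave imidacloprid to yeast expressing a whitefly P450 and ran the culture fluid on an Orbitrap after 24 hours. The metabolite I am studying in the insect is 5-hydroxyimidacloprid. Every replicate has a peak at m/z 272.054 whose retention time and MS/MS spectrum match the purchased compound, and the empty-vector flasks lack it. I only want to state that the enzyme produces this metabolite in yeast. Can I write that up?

Yes, your data support that statement. The mass fits the addition of one oxygen, the reference compound establishes the identity, and the control ties the product to expression of your P450.

Day-long feeding calls for more caution when hydroxylation produces a primary alcohol, typically from a methyl group on an aromatic ring. Such a product can pass through an aldehyde and accumulate as the acid, about 30 Da above the parent, leaving the +16 trace empty even though the enzyme is active. However, 5-hydroxyimidacloprid is a secondary alcohol, which cannot follow that path to an acid. You have no reason to hunt for that product or repeat the experiment with shorter incubations.

Go ahead and show the extracted-ion chromatograms for the expressing strain, control and standard, together with the matching spectra. Give the dose, strain and incubation time in the legend. Keep the claim qualitative, as you propose, because the amount in a culture also depends on expression, cell density and uptake.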